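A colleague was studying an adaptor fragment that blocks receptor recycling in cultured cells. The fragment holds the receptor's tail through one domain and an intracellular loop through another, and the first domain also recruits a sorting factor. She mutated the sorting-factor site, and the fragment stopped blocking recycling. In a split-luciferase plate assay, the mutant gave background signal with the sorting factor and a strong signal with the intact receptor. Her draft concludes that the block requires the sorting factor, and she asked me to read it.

The fragment holds the receptor in two places, and either hold may bring the luciferase halves together. The mutant could have released the tail entirely and still light up through the loop.

I recommended another plate, pairing wild-type and mutant fragments with intact, tail-deleted and loop-substituted receptors. She should keep the fragment boundaries used in the recycling assay, confirm comparable expression and localization, and include a nonbinding partner. The loop-substituted receptor matters most, because its signal depends on the domain she mutated. The wild-type fragment must give a signal there for the comparison to mean anything.

If both contacts survive separately, her conclusion is supported, although luminescence shows only proximity. If the tail contact is gone, the draft should say that the mutation disrupts both sorting-factor and tail binding, so either or both may be required. She could then disable the loop-binding site in the otherwise wild-type fragment. If that version still blocks recycling, her original control was reporting a contact that the block does not need.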